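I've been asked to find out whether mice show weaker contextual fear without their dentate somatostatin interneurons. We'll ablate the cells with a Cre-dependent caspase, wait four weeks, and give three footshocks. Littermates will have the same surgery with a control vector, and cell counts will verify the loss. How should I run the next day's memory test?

Surgical damage is the obvious concern, but both groups have the operation.

These mice will learn with an altered circuit, and such an alteration can become a requirement for recall. With optical silencing, a laser-off test can miss fear that returns under light, probably because disinhibited cells were recruited into the memory. Labs disagree on this, so with a laser I'd check by silencing again in both the training context and a novel one.

That problem needs the manipulation to be withdrawn between learning and testing, though. My cells will be just as absent on both days, so there is nothing to reinstate.

I'll use the ordinary test: five shock-free minutes in the training chamber at 24 hours, scored blind and compared with the littermates.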